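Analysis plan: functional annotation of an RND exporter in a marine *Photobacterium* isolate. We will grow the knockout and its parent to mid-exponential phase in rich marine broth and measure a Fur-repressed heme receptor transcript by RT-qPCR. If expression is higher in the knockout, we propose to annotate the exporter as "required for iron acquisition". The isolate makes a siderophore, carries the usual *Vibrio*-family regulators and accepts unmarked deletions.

The annotation will not rest on the receptor alone. In *Vibrio cholerae* lacking all six RND pumps and growing in rich medium, the heme receptor gene *hutA* rises through the envelope stress regulator CpxR while other Fur targets show no clear change. Our own suspicion is that trapped siderophore pulls iron out of respiratory proteins. Whether our single knockout behaves similarly needs checking.

We will measure the receptor, three other Fur targets and the Cpx marker *cpxP* in both strains. A one-hour dipyridyl treatment, starting at about 130 µM, will confirm that the Fur targets respond to iron limitation. Any elevated target will then be assayed in the parent, the knockout and a *cpxR* deletion of each. Iron rescue will not count as evidence, since iron also silences Cpx in the cholera mutant and should lower the receptor either way.

If several targets rise together, we will investigate iron limitation before assigning a function. If the receptor rises alone among responsive targets and needs *cpxR*, we will record "deletion causes Cpx-dependent receptor expression" and withhold the iron acquisition annotation.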